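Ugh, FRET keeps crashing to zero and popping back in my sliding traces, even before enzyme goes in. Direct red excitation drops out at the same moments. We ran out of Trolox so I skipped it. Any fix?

That's Cy5 blinking, and the missing Trolox is almost certainly why. Losing the directly excited signal shows the dye itself is going dark, which is common when you remove oxygen without adding a triplet quencher.

The simplest fix is to borrow some, as 5 mg makes 10 ml at 2 mM. Rotate it in buffer for a few hours or overnight, filter it and recheck the pH. A little ageing helps, because the oxidised fraction is part of what suppresses blinking.

If there's none nearby, use 1 mM fresh ascorbic acid plus 1 mM methyl viologen, which is toxic, so handle it carefully. Cyclooctatetraene and 4-nitrobenzyl alcohol at 1 to 2 mM each also work. Keep the oxygen scavenger, and check that sliding is unaffected by any substitute. Leave out beta-mercaptoethanol and TCEP, since both can switch Cy5 off.

Record a minute without enzyme to confirm the traces are steady. If they still flicker, lower the laser power, especially the red.

Your existing data may be usable if you recorded red excitation throughout. Mask the frames where Cy5 is dark, and leave out dwell times that span a gap.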